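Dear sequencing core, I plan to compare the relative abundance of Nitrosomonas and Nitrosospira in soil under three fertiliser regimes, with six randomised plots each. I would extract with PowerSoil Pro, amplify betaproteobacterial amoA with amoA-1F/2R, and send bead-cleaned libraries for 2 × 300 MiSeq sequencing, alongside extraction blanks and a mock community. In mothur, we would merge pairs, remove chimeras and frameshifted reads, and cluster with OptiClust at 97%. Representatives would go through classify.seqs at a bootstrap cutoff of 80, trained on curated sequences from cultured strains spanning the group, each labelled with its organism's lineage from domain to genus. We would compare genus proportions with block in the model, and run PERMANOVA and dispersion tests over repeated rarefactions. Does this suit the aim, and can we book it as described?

I'm tracing an amoA molecule from its soil cell to its genus label, looking for a step that would favour one group. Fertiliser can change transcription quickly, but DNA abundance shifts much more slowly, so ordinary sampling and transfer delays should matter little. DNA from dormant or recently dead cells will contribute, which is acceptable for a question about relative abundance rather than activity. Bead beating should open both genera, and the kit is designed to remove soil inhibitors.

At amplification, the primers will miss archaeal and comammox ammonia oxidisers, but neither is your target. Primer mismatches and differing amoA copy numbers could tilt the ratio, so the results are proportions of gene copies. They remain useful for comparing regimes, and the mock community should reveal gross distortion. The product is about 491 bases long, leaving roughly 110 bases of overlap. Poor read ends may cost some pairs, but merging should be workable. Removing frameshifts makes sense for a coding gene.

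Next I wonder whether the classifier could give the sequence a misleading name. A ribosomal database would be useless here, as would inconsistent cluster labels, but you are training on curated sequences with complete organism lineages. Cultured strains underrepresent soil diversity, yet your references span the group and you only need genus assignments. Nitrosomonas contains several distinct lineages, which that breadth should accommodate. The bootstrap cutoff allows ambiguous sequences to remain unclassified, and clustering at 97% is unlikely to combine the two genera, whose amoA sequences differ by much more.

Finally, a rising proportion need not mean population growth, but your aim is explicitly relative. Repeated rarefaction handles unequal depth, and the dispersion test helps distinguish a shift in composition from greater variability among plots.

I'm fairly confident that none of these risks undermines the comparison you want. The marker, read length and reference labels all suit a genus-level comparison of these two groups, so I would go ahead and book it as described.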